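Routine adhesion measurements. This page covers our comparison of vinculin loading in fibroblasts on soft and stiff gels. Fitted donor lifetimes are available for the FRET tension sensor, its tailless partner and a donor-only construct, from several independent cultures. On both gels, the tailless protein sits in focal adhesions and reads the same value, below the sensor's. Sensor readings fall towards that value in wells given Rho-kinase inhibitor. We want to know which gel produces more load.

Truncated references mislead when they mislocalise, drift between conditions or read longer than the sensor, as some nuclear envelope controls do. This one shows none of those faults, and relaxed sensors approach it, so ordinary subtraction applies.

1. Calculate one mean per construct, gel and culture, because cultures are the independent units.
2. Take sensor minus tailless, since tailless represents the unloaded state here.
3. Compare those differences between gels. The larger indicates greater relative load, because tension lengthens donor lifetime.
4. Display donor-only separately, because it marks zero FRET.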